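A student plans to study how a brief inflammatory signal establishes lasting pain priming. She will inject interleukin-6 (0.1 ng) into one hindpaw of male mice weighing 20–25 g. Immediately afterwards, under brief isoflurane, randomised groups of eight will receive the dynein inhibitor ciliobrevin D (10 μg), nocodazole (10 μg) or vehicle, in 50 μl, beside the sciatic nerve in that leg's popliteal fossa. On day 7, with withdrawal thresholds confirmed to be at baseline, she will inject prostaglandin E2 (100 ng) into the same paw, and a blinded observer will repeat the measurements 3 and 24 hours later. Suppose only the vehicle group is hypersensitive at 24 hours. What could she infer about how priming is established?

Let's start with what every mouse receives. Isoflurane, the needle, 50 μl of fluid and any DMSO needed to dissolve the drugs could each disturb a nerve. With a matched vehicle, though, the controls experience all of these and still become primed, so handling alone cannot explain the difference.

Could the drugs escape and act elsewhere? We inject roughly 500 to 700 μM locally, but spread through the body, each dose gives roughly 1 to 2 μM before binding and clearance. Nocodazole could briefly have some activity at that level, but ciliobrevin generally needs tens of micromolar. A systemic effect is therefore a poor explanation for both working. Injecting the opposite leg would test it directly.

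Next we ask what else the drugs do locally. Nocodazole disrupts transport in both directions, and ciliobrevin can impair outward traffic too, so might we simply have a nerve unable to respond on day 7? That would require single doses of two reversible inhibitors to disable sensitisation for a week while leaving withdrawal thresholds normal. Interruption of an early signal is much likelier, and their different chemistries make a shared unrelated target unlikely.

We can reasonably infer that establishing priming requires microtubule-dependent axonal transport in the period after interleukin-6, most likely dynein carrying a retrograde signal from the paw towards the sensory cell bodies. The experiment does not identify that cargo or show what it does on arrival.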